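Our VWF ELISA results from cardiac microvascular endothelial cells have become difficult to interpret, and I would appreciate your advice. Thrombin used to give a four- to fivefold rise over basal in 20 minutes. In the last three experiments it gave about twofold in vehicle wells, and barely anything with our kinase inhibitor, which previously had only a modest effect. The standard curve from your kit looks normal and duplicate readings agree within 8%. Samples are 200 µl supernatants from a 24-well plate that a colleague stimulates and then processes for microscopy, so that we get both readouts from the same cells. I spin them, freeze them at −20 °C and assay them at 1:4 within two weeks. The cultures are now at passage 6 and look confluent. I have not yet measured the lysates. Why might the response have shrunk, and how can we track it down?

First ask whether your colleague has started adding anti-VWF antibody during stimulation to label exit sites. That traps VWF on the cells and can mask it in the ELISA, while standards and duplicates look normal. It could also exaggerate the inhibitor's effect if that slows granule emptying, so the vehicle wells would not correct for it. If so, use separate, antibody-free wells, or have your colleague label after fixation.

Otherwise, suspect smaller VWF stores at passage 6, weakened thrombin, or rough handling raising basal release. Check your raw values for higher basal versus lower stimulated concentrations.

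Next, compare passage 6 with earlier cells, using fresh thrombin at 1 U/ml, with and without any staining antibody. Include 100 nM PMA, since a normal response to it alone implicates thrombin or its receptor. Measure lysates and express release as a percentage of total. Poor recovery of standard spiked into your stored supernatants would indicate assay interference. Reassess the inhibitor in antibody-free wells once the vehicle response returns.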